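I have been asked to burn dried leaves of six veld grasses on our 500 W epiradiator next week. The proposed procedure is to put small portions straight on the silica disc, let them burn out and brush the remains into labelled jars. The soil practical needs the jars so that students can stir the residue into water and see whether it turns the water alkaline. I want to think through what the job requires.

Grass on a bare disc makes me pause, because informal experience with this type of heater is that the leaves flame the moment they land. That spoils a comparison of ignition delays, since no species has a waiting time to measure. For that purpose I would put 0.2 g on 2-mm wire mesh 1 cm above the disc, at 370–400 °C, and get delays of a few seconds.

But what do the students actually receive? They get jars of residue, and nothing in their exercise uses the time to first flame. Immediate ignition costs them no information. Whether it comes from strong heating or from touching the silica is unsettled, and neither answer would change my job. A mesh would also let fragments fall through, leaving me two surfaces to collect from.

What I do need is to keep the species separate and lose little material. I will work under extraction, burn each portion directly on the disc, let the heater cool, collect the residue and clean the surface before the next grass.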